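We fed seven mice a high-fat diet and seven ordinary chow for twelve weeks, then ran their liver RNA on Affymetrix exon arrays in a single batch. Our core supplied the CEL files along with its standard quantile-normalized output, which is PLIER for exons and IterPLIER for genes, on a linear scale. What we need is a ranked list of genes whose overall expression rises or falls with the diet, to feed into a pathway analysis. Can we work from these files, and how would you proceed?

Yes, you can use the IterPLIER gene table. That pair of outputs causes trouble when someone looks for splicing by subtracting the gene's change from each exon's change. IterPLIER changes tend to be larger than PLIER changes, so exons seem skipped in rising genes and included in falling ones, and the remedy is RMA at both levels. Your question concerns overall gene expression. You will compare IterPLIER values with other IterPLIER values, with no exon-minus-gene subtraction, and for detecting differential expression IterPLIER and RMA perform similarly.

1. Review the core's quality metrics, signal distributions and a principal component plot. Exclude an array only for a clear technical fault.
2. Take the core-annotation genes from the gene table. PLIER-type estimates can lie near zero, so add a small constant, such as 16, and convert to log2.
3. Remove genes that sit at background in both diets. Keep those expressed in just one diet, since they may be among your strongest responders.
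4. For each gene, calculate the mean log2 signal on high fat minus the mean on chow. Test it with a moderated t-test, for example in limma, treating each mouse as one replicate.
5. Adjust the p-values by the Benjamini–Hochberg procedure and call genes at a false discovery rate of 5%.
6. Rank all tested genes by their signed t-statistic for the pathway analysis. If your tool takes a list of hits instead, give it the tested genes as the background.
7. Inspect the individual mouse values for the leading genes, and confirm those central to your conclusions by quantitative RT-PCR. Fold changes may differ somewhat in size between techniques.

You can leave the exon table aside, and you have no need to request a new summarization.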